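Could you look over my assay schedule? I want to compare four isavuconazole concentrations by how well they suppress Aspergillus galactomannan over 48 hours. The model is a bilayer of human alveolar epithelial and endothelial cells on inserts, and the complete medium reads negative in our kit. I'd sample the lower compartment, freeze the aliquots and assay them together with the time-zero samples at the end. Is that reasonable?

Yes, it is. Reading baselines before inoculation matters in catheterized, immunosuppressed rabbits on prophylactic antibiotics, where anecdotal experience shows that some start above an index of 3 and stay there, hiding any treatment response. Your system consists of cultured cells in a medium you already know is negative, so it has no animal baseline to screen. Include your ordinary uninfected and drug-free inserts, run the kit controls on each plate, and compare the time courses across concentrations. Go ahead and freeze the aliquots for a single batch at the end.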